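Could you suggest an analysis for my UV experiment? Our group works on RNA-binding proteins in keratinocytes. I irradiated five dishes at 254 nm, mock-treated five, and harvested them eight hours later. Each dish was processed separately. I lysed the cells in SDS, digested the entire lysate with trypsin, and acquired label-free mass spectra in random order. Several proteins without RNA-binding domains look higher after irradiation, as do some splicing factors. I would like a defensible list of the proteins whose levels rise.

An ordinary differential abundance analysis suits these data.

Separately processed UV controls cause trouble when crosslinked RNA-protein complexes are isolated at a Trizol interphase. More free protein is recovered when those complexes are present, so enrichment overstates binding. That kind of experiment needs isotope-labeled cells pooled before extraction and an RNase-dependent gel shift. You digested the entire lysate, however, so there was no interphase to carry extra protein along. Your mock-treated dishes are the right baseline for protein levels.

1. Search all ten runs together, controlling peptide and protein false discovery rates at 1%. Remove decoys and common contaminants, but review the keratins by hand, since your cells make them.

2. Inspect identification counts, intensity distributions, and a principal component plot. Exclude a run only for a clear technical fault.

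3. Take log2 intensities and normalize by sample medians, which assumes that most proteins do not change.

4. Keep proteins quantified in at least three dishes per group. List those seen consistently in only one group separately, because imputation would give them arbitrary fold changes.

5. Subtract each protein's mean mock value from its mean irradiated value. Test the difference with a moderated t-test, such as the one in limma, including culture day in the model if it varied.

6. Apply the Benjamini-Hochberg correction and report increases with adjusted p below 0.05, together with their fold changes and confidence intervals.

7. Check that several peptides agree for the proteins you care most about, and confirm a few by immunoblotting whole lysates from fresh cultures.

Describe the resulting proteins as having higher relative abundance eight hours after UV. That reading applies equally to the splicing factors and to the proteins without RNA-binding domains, and you can go ahead with the files you already have.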